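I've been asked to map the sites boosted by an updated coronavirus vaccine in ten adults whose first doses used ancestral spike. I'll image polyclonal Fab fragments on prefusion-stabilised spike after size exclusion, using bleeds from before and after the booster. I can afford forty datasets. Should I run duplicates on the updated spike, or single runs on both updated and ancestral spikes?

The usual fear is that spike will collapse into its postfusion shape, but the stabilised constructs address that. What holds my attention is that a reversible association has to last through a separation before I can see it. Treatments of that kind tend to take away lightly held partners unnoticed. I remember that precipitating and unfolding certain proteins makes them enter mitochondria less efficiently, probably because helpers acquired from the cell extract are removed.

My lightly held partners would be Fabs trained on ancestral spike. The booster could wake their B cells through many weak contacts, whereas each Fab must hang on alone. At a dissociation rate of 0.001 per second, only 17% of complexes last half an hour without rebinding. Duplicates would repeat that loss and could agree on an incomplete answer.

In influenza, recalled Fabs can be missing on the vaccine antigen yet appear on an older strain, probably for this reason. The evidence is thin, and for spike I can only suspect it, but the second design tests it. I'll map both bleeds on each spike separately, with matched times from column to grid. If the suspicion holds, some site should increase on ancestral spike alone, and I'll follow up any such site with competition assays on the paired sera.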